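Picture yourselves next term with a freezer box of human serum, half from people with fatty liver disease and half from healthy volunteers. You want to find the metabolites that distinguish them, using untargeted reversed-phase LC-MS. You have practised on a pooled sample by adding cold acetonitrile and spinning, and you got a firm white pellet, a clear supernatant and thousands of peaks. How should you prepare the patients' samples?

Put acid in first. That handsome pellet may be holding protein-bound metabolites, although the explanation remains unproven. Mix nine parts serum with one part 10% formic acid, giving 1% by volume, and only then add four volumes of cold acetonitrile. You can expect stronger signals in both polarities and closer replicates, mostly in positive mode. Remember the dose and the order: less acid falls short, and acid in the finished extract comes too late. The evidence is narrow, so confirm the gain on replicates of your pool, then treat every sample alike.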